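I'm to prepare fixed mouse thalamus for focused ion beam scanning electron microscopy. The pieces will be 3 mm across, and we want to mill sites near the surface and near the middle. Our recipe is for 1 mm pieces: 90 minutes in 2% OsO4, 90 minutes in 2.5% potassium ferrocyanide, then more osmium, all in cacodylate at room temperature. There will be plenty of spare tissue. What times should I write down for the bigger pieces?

The ferrocyanide is in a bath of its own, so I can't just multiply the whole recipe by one factor.

For the first osmium bath, scaling is a good rule of thumb: t₂ ≈ t₁(x₂/x₁)², with t for time and x for penetration depth. The distance to the middle goes from 0.5 to 1.5 mm, so 90 minutes becomes about 13.5 hours.

Ferrocyanide is the decision that needs care. It strips osmium from brain tissue, starting at the surface and taking more as time passes, and a soak of many days can make a block disintegrate. Leaving it at 90 minutes is no refuge, since that can give gradients even at 2 mm. Blocks of that size can stain evenly and strongly after 17–22 hours followed by more osmium. I therefore need to judge the finished membranes, as metal loss partway through won't tell me how they will look.

I have no validated protocol for 3 mm, so here is what I'll do.

1. Cut spare thalamus to 3 mm and give every piece the same first osmium bath and rinses.
2. Divide the pieces among 1.5, 6, 12, 18 and 24 hours of ferrocyanide.
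3. Take them all through identical second osmium, remaining stains and embedding.
4. Expose each center and compare edge with core in the electron microscope, at matched settings.
5. If cores are weak, confirm that osmium reached them and try a longer ferrocyanide bath. If rims are pale or damaged, check the later osmium step and try a shorter one.
6. Keep a time that gives clear membranes in both places. If there is none, change protocols.

Without microscope time for this, I would cut the tissue to a size that has a validated protocol and follow all of it. Since we have spares, I'll book the session and start those first.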